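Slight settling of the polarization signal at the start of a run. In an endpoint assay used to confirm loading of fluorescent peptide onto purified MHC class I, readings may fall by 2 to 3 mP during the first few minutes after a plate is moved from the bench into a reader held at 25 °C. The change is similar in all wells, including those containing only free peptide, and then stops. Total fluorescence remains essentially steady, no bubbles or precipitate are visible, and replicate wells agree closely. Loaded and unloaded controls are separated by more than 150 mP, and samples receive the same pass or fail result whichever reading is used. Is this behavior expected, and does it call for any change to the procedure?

Yes, this is expected, and it does not call for a change to the procedure. A fall of 2 to 3 mP is at most 2% of the separation between the controls, and it has no effect on which samples pass.

The likeliest explanation is that the plate is warming from room temperature to 25 °C. Warmer buffer is less viscous, so the fluorescent molecules tumble faster and polarization falls slightly until the temperature stabilizes.

The other observations support this:

- The free peptide wells shift too, so peptide dissociation from MHC class I cannot explain the shared change.
- Total fluorescence is steady, which argues against appreciable bleaching or loss of peptide to the plastic.
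- The signal levels off and replicates agree, as expected for a plate reaching thermal equilibrium.

Continue to include loaded and unloaded controls on each plate, and compare samples with controls from the same read. Existing results can stand. If the assay is later used for affinity measurements or to resolve small differences, allowing the covered plate about 10 minutes at 25 °C before reading should remove most of the settling. For kinetics, bring the plate and reagents to temperature before mixing.

The drift would only merit investigation if it stopped leveling off, appeared mainly in wells containing protein, or became large enough to alter a pass or fail result.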